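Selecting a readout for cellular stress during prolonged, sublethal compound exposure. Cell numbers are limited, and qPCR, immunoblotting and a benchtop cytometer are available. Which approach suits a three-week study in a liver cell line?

I'd use a small qPCR panel, because it covers several stress pathways from 50,000 cells or fewer and detects changes well before death.

1. Choose two or three doses that leave viability above about 90% in a week-long pilot. Renew compound every two to three days and passage vehicle controls in parallel, keeping DMSO at or below 0.1%.
2. Sample at 24 hours and on days 7, 14 and 21 in three independent runs. The early sample catches responses that fade with adaptation.
3. Measure HMOX1 and NQO1 for oxidative stress, TRIB3 and DDIT3 for the integrated stress response, HSPA5 and spliced XBP1 for ER stress, and CDKN1A for p53 activation or arrest. Normalise to two stable references, such as TBP and HPRT1.
4. Check that the panel detects strong responses with six-hour positive controls, such as 2 µg/ml tunicamycin and 10 µM sulforaphane.
5. Use the cytometer for counts and viability at each split, since cumulative doublings reveal subtle toxicity.

Flow is the better main readout if you expect only a subpopulation to respond, provided you check compound autofluorescence. Immunoblotting needs more cells, so save it for confirming the strongest hit. Always harvest at the same confluence and interval after feeding, because spent medium alone induces several of these genes.

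A mild, chronic integrated stress response may leave TRIB3, DDIT3 and phospho-eIF2α looking unchanged. If growth or cell size falls while the panel stays flat, measure an ATF4 uORF reporter against constitutive GFP by flow, and check that ISRIB reverses any increase.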